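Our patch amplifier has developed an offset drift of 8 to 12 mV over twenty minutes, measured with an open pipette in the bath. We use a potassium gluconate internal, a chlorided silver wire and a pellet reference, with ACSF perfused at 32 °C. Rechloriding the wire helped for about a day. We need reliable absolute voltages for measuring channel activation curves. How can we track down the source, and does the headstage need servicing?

The headstage probably doesn't need servicing. Since rechloriding helped, my best bet is that the wire keeps losing its coating, often by scraping against the pipette glass.

To check, attach the model cell and record in I=0 for twenty minutes after warm-up. Drift well below 1 mV clears the electronics. If it still drifts, clean and dry the connector, try a borrowed headstage and contact the manufacturer. Otherwise, work through these in order:

1. Replace the pipette wire. Sand and clean new silver, leave it in bleach for 20 to 30 minutes until evenly dark, and rinse. Fire-polish the back of your capillaries and fill them only enough to reach the coating. Wash and dry the holder, and replace worn seals.

2. Check the internal's chloride. Ag/AgCl needs chloride for a stable potential, so if yours has almost none, include 4 to 10 mM. If drift persists on the pipette side, a thin KCl agar bridge around the wire helps.

3. Test the reference. Compare drift with heating and flow off, then with flow alone, then both. Sensitivity to either points to the pellet, its temperature or changing immersion. Fit a new one, keep its wire junction dry, and ideally move it to a separate 3 M KCl well, connected downstream of the slice by a bridge of 2 to 4% agar in 3 M KCl.

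4. Look for a second path to ground. Clean away salt crusts and leaks between the chamber, heater and stage.

Aim for under 1 to 2 mV of drift per recording. Zero just before sealing, then clear the tip afterward and measure the remaining offset, rejecting cells beyond about 2 to 3 mV. Correct separately for the liquid junction potential, typically around 15 mV with potassium gluconate, so a nominal -60 mV is really about -75 mV. Monitor series resistance too, since 1 nA across 5 MΩ left uncompensated gives another 5 mV of error.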